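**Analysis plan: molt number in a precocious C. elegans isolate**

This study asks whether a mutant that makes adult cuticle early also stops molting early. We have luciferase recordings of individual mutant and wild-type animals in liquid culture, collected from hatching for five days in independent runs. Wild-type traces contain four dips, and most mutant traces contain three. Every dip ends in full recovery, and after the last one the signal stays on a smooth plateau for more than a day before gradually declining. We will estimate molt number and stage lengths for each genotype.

**Choice of scoring rule.** We will count one molt per dip. That rule undercounts when a steep rise takes the place of a dip, which can signal an attempted molt with unshed pharyngeal cuticle and calls for head microscopy of animals from the wells. These recordings show full recovery followed by a plateau, with no rise or partial dip to explain. They represent clean cessation of molting, so ordinary counting applies and no recovery of animals is planned.

**Detection.** We will exclude empty wells and wells containing more than one animal, and list the exclusions. The same smoothing and threshold settings will be used for both genotypes. A scorer unaware of genotype will check the automatically assigned dip boundaries against the raw signal.

**Numbering.** Dips will be numbered consecutively from hatching within each animal. A delayed third dip will remain the third molt even if it coincides with the fourth in wild type.

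**Primary outcome.** Each animal's molt number will equal its dip count. For each genotype and run, we will divide the number of animals with three molts by the number scored and give a binomial confidence interval. Genotypes will be compared with an exact test stratified by run.

**Secondary outcomes.** Molt length will be the time from entry into a dip to exit from it. Stage length will be the time between successive exits, with hatching as the start of the first stage. We will present medians and interquartile ranges, and include run as a blocking factor when comparing genotypes.

**Interpretation and reporting.** Three completed dips followed by sustained feeding will be read as precocious exit from the molting cycle. The plateau lasts well beyond an ordinary larval stage, leaving time for another molt to have appeared. The report will include representative traces and specify the medium, food concentration, temperature and recording length.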